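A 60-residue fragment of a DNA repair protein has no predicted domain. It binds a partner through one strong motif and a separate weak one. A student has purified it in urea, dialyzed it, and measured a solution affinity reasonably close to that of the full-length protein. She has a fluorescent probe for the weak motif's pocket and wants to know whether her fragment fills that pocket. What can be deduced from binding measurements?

Let the anchor bind with dissociation constant A, and let J be the ratio of doubly attached to anchor-only complexes. Overall binding counts both, so its dissociation constant is A/(1 + J). The fraction of complexes with the pocket filled is J/(1 + J).

If local structure positions the motifs, urea may lower J even after dialysis. As J approaches zero, occupancy vanishes, yet affinity merely settles at A. Respectable binding therefore cannot establish occupancy.

She should purify the fragment cold without denaturants, together with weak-motif deletion and inactive-anchor controls, and measure probe displacement by polarization.

Take total partner P, probe L, fragment C and bound probe B. The probe's equilibrium, with separately measured Kd, gives free partner R = Kd × B/(L − B). Conservation gives bound competitor X = P − B − R. Mass action then gives Kc = R × (C − X)/X.

When J is large, nearly every bound fragment excludes probe, so Kc approaches the overall dissociation constant. When J is small, apparent Kc lies far above it. Lasting damage has evidence from only one protein pair, so she should compare both preparations after confirming their masses.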